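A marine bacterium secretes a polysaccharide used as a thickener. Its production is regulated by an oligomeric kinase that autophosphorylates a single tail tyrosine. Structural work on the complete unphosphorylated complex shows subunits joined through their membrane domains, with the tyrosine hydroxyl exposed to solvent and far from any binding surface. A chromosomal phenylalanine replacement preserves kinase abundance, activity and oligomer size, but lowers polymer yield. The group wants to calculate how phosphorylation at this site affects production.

A culture's yield arises from a mixture of phosphorylated and unphosphorylated kinase molecules. As a simple model, let f be the phosphorylated fraction, P the yield with full phosphorylation, and U the yield with none. The parent then gives W = U + f(P − U).

The replacement cannot be phosphorylated, but it also lacks a hydroxyl. Its yield is M = U + H, where H is the effect of losing that group. Subtraction gives W − M = f(P − U) − H.

Where a tail hydroxyl grips the adjacent subunit, H can be large enough to reverse the sign, because phenylalanine releases the grip just as phosphate does. Such a protein calls for intact-tail comparisons using catalytic and phosphatase mutations, separately and together.

In this complex, the hydroxyl binds nothing and the replacement leaves assembly unchanged. It is reasonable to set H to zero, leaving W − M = f(P − U).

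Proceed with the ordinary comparison. Measure polymer per unit biomass in replicate cultures and report W − M with its uncertainty. The mutant's lower yield makes this positive, indicating that phosphorylation stimulates production.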